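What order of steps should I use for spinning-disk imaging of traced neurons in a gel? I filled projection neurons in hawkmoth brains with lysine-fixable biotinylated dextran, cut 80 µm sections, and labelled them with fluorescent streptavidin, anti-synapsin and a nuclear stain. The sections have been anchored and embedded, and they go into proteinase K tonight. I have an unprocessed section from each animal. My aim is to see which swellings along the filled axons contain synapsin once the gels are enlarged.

The signal in an expanded image comes from whichever fluorophores survive gel formation and proteolysis, spread over a much larger volume. With a linear factor E, their concentration falls by E³, which is roughly 36 at a typical E of 3.3. A spinning disk faces this shortage just as a point scanner does. If you go directly into water tomorrow, a swelling could look synapsin-negative simply because it is faint.

The useful move is to immunostain the digested gel again. That sounds pointless after a protease, but surviving epitopes may be easier to reach, and retained pieces of primary may capture new secondary. The gain can be substantial and costs a minimum of four days.

Your embedding should have been overnight Acryloyl-X (0.1 mg/ml) followed by 2–2.5 hours of polymerization at 37 °C. Continue as follows.

1. Run tonight's digestion at 8 U/ml and room temperature. Harsher conditions might remove the benefit.
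2. Flush out the proteinase K with PBS so that it cannot attack fresh antibody.
3. Return the gels to anti-synapsin (1:50, PBS, 0.2% Triton X-100, 2% goat serum) for two days at 4 °C.
4. Rinse well and apply secondary (1:250, PBS, 1% goat serum) for two days at 4 °C.
5. Rinse, then expand in six changes of water lasting 15 minutes apiece. There is no clear advantage in delaying the staining until afterwards.
6. Find E per animal as mean expanded over mean unexpanded nuclear diameter, from ten like nuclei per section.

Confirm that synapsin labelling reaches the depth of your axons. If you have earlier nuclear images, similarity registration followed by a B-spline fit will show distortion.

Nobody can promise a particular gain for your antibody, as the evidence is only qualitative. Check it with same-brain gels given a full repeat, secondary only, or no repeat, alongside a primary-free control. At equal depths and settings, compare their background-corrected means times E³.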